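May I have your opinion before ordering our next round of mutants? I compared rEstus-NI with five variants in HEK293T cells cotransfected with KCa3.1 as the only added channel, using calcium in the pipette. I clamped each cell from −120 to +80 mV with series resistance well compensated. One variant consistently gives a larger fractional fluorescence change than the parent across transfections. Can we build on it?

Your added channel is KCa3.1, which leaves this sensor's response intact. Rankings become suspect when cells overexpress Kir2.1, which reduces ASAP-type signals and moves their midpoints positive by altering the indicator, with losses that differ among mutants. You have not introduced that channel, so the ordinary interpretation applies.

Normalize each cell to its fluorescence at −120 mV, fit the usual Boltzmann curve, and compare amplitudes and midpoints with the parent's. If the variant's brightness, speed and working range suit your application, use it as the next template.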